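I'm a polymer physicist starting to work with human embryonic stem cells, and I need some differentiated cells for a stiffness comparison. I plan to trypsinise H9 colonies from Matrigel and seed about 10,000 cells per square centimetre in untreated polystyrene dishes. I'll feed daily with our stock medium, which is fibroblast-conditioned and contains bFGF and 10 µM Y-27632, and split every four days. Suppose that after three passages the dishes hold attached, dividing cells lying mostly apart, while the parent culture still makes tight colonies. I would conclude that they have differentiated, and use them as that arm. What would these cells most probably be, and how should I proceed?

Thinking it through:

Trypsin reduces the colonies to single cells, most of which would ordinarily die through excessive actomyosin contraction. Y-27632 blocks that response by inhibiting ROCK, so undifferentiated cells survive this step well. Untreated polystyrene might then be expected to exclude them, but conditioned medium carries secreted matrix proteins that can adsorb to the dish, and ROCK inhibition helps cells attach to marginal surfaces. Attachment therefore does not establish a change of identity.

The survivors are then fed bFGF and fibroblast-conditioned medium, a combination designed to maintain pluripotency. Repeated splitting favours cells that divide quickly under those conditions, while poorly attached cells leave with each feed. Some spontaneous differentiation is possible, but nothing here drives it uniformly. Carried-over fibroblasts are unlikely, since the parent grows on Matrigel and conditioning cells are normally inactivated and filtered out.

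That leaves the scattered appearance. Compact colonies depend on myosin tension and cadherin contacts, and sustained ROCK inhibition loosens them, especially after sparse seeding as single cells. The parent can remain compact even in the same medium because it has Matrigel and established contacts. The difference in appearance can thus arise without differentiation. The inhibitor also lowers cortical tension, while the substrate changes spreading, so a stiffness difference could be real yet unrelated to cell fate.

These are most probably still largely pluripotent stem cells growing in a dispersed form, although a mixed population cannot be excluded. They should not serve as the differentiated arm. Instead, differentiate cells deliberately on Matrigel, using unconditioned medium without bFGF and with an inducer such as retinoic acid for about a week. Confirm loss of OCT4 and NANOG by staining alongside the parent, and measure both arms on the same coating after at least a day without Y-27632.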